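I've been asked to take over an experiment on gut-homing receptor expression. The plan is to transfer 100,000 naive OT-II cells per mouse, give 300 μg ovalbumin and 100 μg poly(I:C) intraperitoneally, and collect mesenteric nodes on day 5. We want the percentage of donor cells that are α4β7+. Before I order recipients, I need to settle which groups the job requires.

The obvious choice is to use our standard transfer throughout. Would cell number affect the answer? It does on day 3, when 50,000 to 200,000 cells give a higher α4β7+ fraction in mesenteric nodes than 5,000, and then I'd need a same-day 5,000-cell group. But my harvest is on day 5, when the fractions are similar across those doses. A smaller transfer would just leave me fewer cells to analyze. I'll order mice for the plan as written, transfer 100,000 cells each, and report the percentage directly.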